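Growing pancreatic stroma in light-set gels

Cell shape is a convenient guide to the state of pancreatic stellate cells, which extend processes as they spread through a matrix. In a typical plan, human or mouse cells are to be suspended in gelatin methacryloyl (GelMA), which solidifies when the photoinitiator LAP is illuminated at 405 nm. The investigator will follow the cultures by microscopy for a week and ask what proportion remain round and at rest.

The exposure that sets the gel also kills human and mouse pancreatic stellate cells and blocks their division. The injury requires both LAP and light, and it occurs in liquid medium too. Counting every round cell as resting can therefore conceal widespread death.

Treat the cells beforehand with the antioxidant N-acetylcysteine. From a 1 M aqueous stock adjusted to pH 7 with sodium hydroxide, supplement the medium to 5 mM and incubate for two hours at 37 °C. Wash the monolayer three times in phosphate-buffered saline and collect the cells. Suspend them at one million per mL in complete medium with 10% GelMA and 0.1 mg/mL LAP, then cure at once for two minutes at 5.5 mW/cm². Subsequent culture uses standard medium.

Some cells still die, but more survive, and they form star-shaped networks within seven days. Whether the advantage lasts longer remains an open question. Compare treated and untreated gels on days 1 and 7 for viability, number and shape, since injured survivors can fail to grow. Report the round fraction among living, pretreated cells.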